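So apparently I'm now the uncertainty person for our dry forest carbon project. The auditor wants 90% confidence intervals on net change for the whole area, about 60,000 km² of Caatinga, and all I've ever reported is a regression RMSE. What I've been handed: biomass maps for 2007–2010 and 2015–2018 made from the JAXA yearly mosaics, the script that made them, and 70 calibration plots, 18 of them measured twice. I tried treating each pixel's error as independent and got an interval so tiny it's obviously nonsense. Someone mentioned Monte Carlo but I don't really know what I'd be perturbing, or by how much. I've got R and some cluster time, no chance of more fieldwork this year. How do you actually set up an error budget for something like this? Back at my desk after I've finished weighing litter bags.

Wrap your script in a loop, perturbing the errors that pixels share, since independent ones average away. Run it about 1,000 times on a large random sample of pixels, and take the 5th and 95th percentiles of net change.

In each run, first perturb plot biomass, drawing one allometric error for all plots from the equation's published uncertainty (10 to 20% is a reasonable placeholder). Then bootstrap the 70 plots, keeping repeat measurements together, refit the regression and apply that same fit to both periods. Draw the carbon fraction once too, around 0.47 with an SD of 0.01.

Next add a backscatter offset for each year and acquisition strip, sized from the variation over stable sites and including a component shared across strips. Add another for the PALSAR to PALSAR-2 switch. I'd expect these to dominate, because moisture and sensor shifts look like real change, and the later period overlaps a severe drought. Turning each source off in turn gives you the auditor's budget table.

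Before sizing those offsets, check the change map for stripes. Soil moisture corrections may leave them, probably partly because JAXA has already adjusted the strips. If you see any, map annual change for all 16 pairs of early and late years, flag strip combinations that are local outliers, and downweight those years there in each period's mean. This can't detect bias shared by a whole period, so keep those terms.

Use the 18 remeasured plots to compare observed with predicted change, leaving each out of the fit. Monte Carlo won't reveal bias, so this is your main check, though a weak one. If they disagree systematically, correct for it and carry that correction's uncertainty. An interval spanning zero can be a legitimate result.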